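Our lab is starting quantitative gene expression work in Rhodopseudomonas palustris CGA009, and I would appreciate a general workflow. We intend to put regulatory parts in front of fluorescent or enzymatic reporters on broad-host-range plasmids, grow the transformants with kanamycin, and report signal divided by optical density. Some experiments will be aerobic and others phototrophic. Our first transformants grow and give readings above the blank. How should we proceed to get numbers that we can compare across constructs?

Each reading arises from the output per plasmid multiplied by the plasmids present, while optical density counts every cell, including those with none. In CGA009, growth in antibiotic does not guarantee carriage. Kanamycin holds pBBR1-mRFP about as well as gentamicin does, yet a lacZ cargo or an RSF1010 origin can take it below one plasmid per chromosome. Weak killing is the suspected, unconfirmed reason.

Make gentamicin at 300 µg/mL your starting choice, and validate it before cloning a collection.

First, challenge untransformed cells with each candidate drug in your assay medium. Time the halt in growth, spread the cells on nonselective plates, and wait ten days. Expect kanamycin to act more slowly and to be more likely to leave survivors.

Second, shield the reporter with an rrnC terminator or turn the resistance cassette around. Read-through can inflate signal severalfold.

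Third, and above all, pilot the precise combination of origin, marker and cargo that you intend to use. Take total DNA at mid-exponential phase and quantify the marker and the single-copy chromosomal gene dxs by qPCR, accepting standard curves of 90–110% efficiency. Plasmids per chromosome equals marker copies divided by dxs copies. Reject combinations that fall below one.

Fourth, examine fluorescent strains by flow cytometry, including separate transformants and cultures revived from the freezer. Even good maintenance can leave roughly a fifth of cells dark.

Fifth, validate again phototrophically, using RT-qPCR or an enzyme reporter because ordinary fluorescent proteins require oxygen.

When a construct fails, try another marker before a higher dose. You can also integrate into the native plasmid, but verify that your site stays segregated during phototrophic growth.

Your own checks have the final say, because this advice rests on limited replication and gentamicin's benefit for phototrophic maintenance has not been shown directly. Any kanamycin construct that passes is fine to use.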